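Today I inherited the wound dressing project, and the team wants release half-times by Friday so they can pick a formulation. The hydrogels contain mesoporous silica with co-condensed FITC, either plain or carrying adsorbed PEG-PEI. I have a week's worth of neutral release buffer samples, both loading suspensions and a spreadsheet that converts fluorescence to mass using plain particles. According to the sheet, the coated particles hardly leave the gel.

Before fitting anything, I need to trust the mass column, and it assumes that coating leaves brightness unchanged. My instinct says a cationic layer should brighten fluorescein, but PEG-PEI can actually dim these particles something like 5- to 20-fold. Even an emptied gel could then appear never to reach half release.

That range is too weakly established to use as a correction. I'll measure my own R = (coated − blank)/(plain − blank), with silica concentration, wash history and gain matched.

For the real numbers, I'll dilute each loading suspension in release buffer to make its own standards. Those, the blanks and the saved samples all go to 1 M NaOH and onto the rocker overnight to dissolve the silica. Tomorrow I'll read at 490 nm excitation and 520 nm emission and take (signal − blank)/slope for each formulation. If R stays low after digestion, I'll suspect dye loss during coating.

Only then will I rebuild cumulative release and estimate half-times. I must tell the team that leaked label would also count as released material.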